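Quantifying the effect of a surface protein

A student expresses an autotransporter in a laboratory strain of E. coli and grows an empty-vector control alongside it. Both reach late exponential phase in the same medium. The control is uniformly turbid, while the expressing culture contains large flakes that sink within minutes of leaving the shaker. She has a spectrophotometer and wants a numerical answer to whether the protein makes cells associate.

The customary measurement is a settling assay, whose weakness is that cells must meet and stick while suspended. When neither strain clumps, it can miss attachments that form only under close contact. In that case, one centrifuges the cells and follows the dispersal of the intact pellet during gentle rolling before drawing a negative conclusion.

Here, however, the expressing culture already forms sinking flakes. Its cells associate without being forced together, so settling is appropriate, and the student should proceed as usual.

1. Grow both strains under identical conditions to late exponential phase.
2. Mix each culture to distribute the flakes and adjust both to the same OD600, such as 0.5, in growth medium. Clumps distort optical readings, so determine density on a thoroughly dispersed aliquot.
3. Place equal volumes in identical tubes, mix them in the same way, and immediately take a starting reading.
4. Stand the tubes upright at the same temperature, away from vibration.
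5. Withdraw small samples from a fixed depth just below the surface over four hours. Because these flakes sink quickly, sample every few minutes at first.
6. For each time, calculate the percentage remaining suspended as 100 × OD(t)/OD(0).
7. Finally, resuspend each tube completely and compare total OD, to check that lysis or unequal growth does not explain the clearing.
8. Perform at least three independent experiments. Compare strains at a time chosen beforehand, reporting the difference and its confidence interval. Repeated samples from one tube do not count as independent replicates.

Faster clearing in the expressing strain supports the statement that the protein promotes aggregation of suspended cells under these conditions. It does not measure bond strength, demonstrate direct binding between protein molecules or establish a natural function. Biofilm formation is a separate property and requires its own assay.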